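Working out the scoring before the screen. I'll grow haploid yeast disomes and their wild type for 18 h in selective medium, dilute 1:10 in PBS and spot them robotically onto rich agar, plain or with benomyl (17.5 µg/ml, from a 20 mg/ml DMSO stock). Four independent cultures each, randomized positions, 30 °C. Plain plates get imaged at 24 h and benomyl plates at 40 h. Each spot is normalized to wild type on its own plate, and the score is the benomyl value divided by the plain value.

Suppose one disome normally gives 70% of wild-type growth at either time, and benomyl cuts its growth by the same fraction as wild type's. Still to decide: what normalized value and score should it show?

The score is a ratio of ratios. Dividing each spot by wild type on the same plate removes whatever affects both strains proportionally, including the general inhibition by benomyl. Dividing the benomyl value by the plain value then removes the disome's ordinary growth defect. What remains is whether the drug hurts the disome proportionally more or less than it hurts wild type.

Let wild type reach 100 units on plain agar, so the disome reaches 70. If wild type reaches, say, 50 units on benomyl, the disome suffers the same fractional cut and reaches 35. The normalized values are 70/100 = 0.70 and 35/50 = 0.70. The choice of 50 is arbitrary, since any shared reduction cancels as long as the spots remain measurable.

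Does imaging at 24 h and 40 h upset this? It would if the disome caught up or fell further behind with time, because that drift would be counted as a drug response. Here it gives 70% of wild-type growth at either time, so the 24 h plate is a valid baseline for the 40 h plate. The extra 16 hours are shared with the wild type beside it and drop out on normalization.

This disome should therefore show **a normalized value of 0.70 on both plates and a score of 0.70/0.70 = 1.0**, or zero on a log scale, with the four cultures scattering around those values. Its spots will be smaller than wild type's on benomyl, but only by its usual margin, so I'll record it as having an unchanged benomyl response.

For the screen, scores reproducibly below 1 will mean sensitivity and scores above 1 will mean resistance. With this same baseline, a benomyl value of 0.35 would score 0.5, while merely matching wild type on benomyl would score about 1.4.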